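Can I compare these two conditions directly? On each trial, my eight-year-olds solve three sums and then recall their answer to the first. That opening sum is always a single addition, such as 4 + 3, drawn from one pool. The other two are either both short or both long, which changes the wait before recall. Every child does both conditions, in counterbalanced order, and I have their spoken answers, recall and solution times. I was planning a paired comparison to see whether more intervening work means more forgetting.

Best answer: Yes, your paired comparison is fine.

Tasks like this need extra care when the remembered answers themselves come from sums of different lengths. Children recall the result of a multi-step sum less well, and with a fixed mix of lengths, the easier answers tend to get the longer waits. That can hide forgetting. Your target always comes from a single addition, drawn from the same pool in both conditions, so there is no such difference to adjust for.

Mark recall as correct when it matches what the child originally said, even if the arithmetic was wrong. For each child, subtract the proportion recalled after long sums from the proportion recalled after short sums. Report the mean difference with its confidence interval and a paired test. Use the solution times to confirm that the long sums really did extend the wait.

Describe any drop as forgetting due to intervening processing. Longer sums bring more competing numbers as well as more seconds, so the comparison cannot isolate decay.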